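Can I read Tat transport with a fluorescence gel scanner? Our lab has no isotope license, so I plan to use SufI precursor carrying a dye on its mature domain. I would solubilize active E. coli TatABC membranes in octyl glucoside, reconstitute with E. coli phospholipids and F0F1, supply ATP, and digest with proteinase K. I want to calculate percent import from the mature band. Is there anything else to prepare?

Yes, you need purified MPIase. Without this glycolipid, your proteoliposomes will be essentially inactive on any detector, even though they come from active membranes. Fuse in liposomes bearing MPIase and diacylglycerol, each at 5% of final phospholipid, by freezing, thawing and sonicating three times.

The mature band would also give you a false negative, because SufI imported into extract-derived vesicles keeps its signal peptide. Scan the digested lane, add up all protected SufI including the full-length form, subtract a no-TatABC blank, and report that as a percentage of input.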